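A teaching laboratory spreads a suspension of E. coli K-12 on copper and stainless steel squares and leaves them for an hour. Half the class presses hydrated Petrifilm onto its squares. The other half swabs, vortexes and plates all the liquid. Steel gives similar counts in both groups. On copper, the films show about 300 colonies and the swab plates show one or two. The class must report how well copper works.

**Did the swabbers just leave cells in the tip?**
That would lower their steel counts too. A 100–1,000-fold gap confined to copper points elsewhere.

**What probably happened?**
Copper injured cells, which recovered when placed straight onto gel but died during rubbing and vortexing. This explanation is inferred rather than proven.

**What should the class report?**
It should calculate mean log10(steel count) − mean log10(copper count) separately for each method and label both answers. Swabbing will credit copper with about two extra logs here, so the groups must not pool their counts.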